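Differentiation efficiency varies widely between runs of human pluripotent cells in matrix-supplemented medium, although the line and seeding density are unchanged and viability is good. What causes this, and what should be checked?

The likeliest cause is variation in how much matrix actually reaches the cells. Basement membrane extract differs in protein concentration between lots and gels as it warms, so the same percentage can deliver quite different doses. Thaw single-use aliquots on ice, mix into cold medium with chilled tips, and apply promptly. Dose by protein concentration from the certificate (2% is typically about 0.2 to 0.35 mg/mL), and reserve a lot that works.

Next comes the starting state of the cells. Confluence at harvest and attachment can vary even when seeding density doesn't. Harvest at about 70% confluence, keep within a ten-passage window, fix the duration of ROCK inhibitor exposure, and photograph wells at induction. Fix the interval from seeding to matrix addition too. For germ cell-like cells made without cytokines, aim for about 2 hours, with ROCK inhibitor still present, since waiting a day favours epiblast-like or amniotic cysts. Ageing growth factors or changed supplement lots come third, so use fresh aliquots and keep feed times and volumes constant.

Start by comparing good and bad runs against lot numbers, aliquot history, harvest confluence and time of matrix addition. Then split one cell suspension between the current matrix and a fresh aliquot, ideally from a proven lot, at 1%, 2% and 4% in triplicate. A difference between preparations implicates the matrix, while scatter among replicates suggests mixing, uneven seeding or edge evaporation.

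If wells agree within runs but still differ between them, bank a large batch of cells and start every experiment at the same passage after thawing.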